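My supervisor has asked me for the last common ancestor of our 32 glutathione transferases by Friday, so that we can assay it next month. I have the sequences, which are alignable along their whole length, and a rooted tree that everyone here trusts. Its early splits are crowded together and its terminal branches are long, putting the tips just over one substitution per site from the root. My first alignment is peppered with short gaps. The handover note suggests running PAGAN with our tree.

I'll align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), the better bet for a root this deep and gappy. Following the note could backfire, because a correct guide tree can hurt PAGAN's root while helping its other nodes. PRANK does profit from that tree, so guided PRANK will be my cross-check. I'll reconstruct from both untrimmed alignments on our tree, flag conflicts and question any overlong ancestor, since splitting homologous columns seems costlier than overmerging. Only simulations back this ranking, so I'll settle any close call by simulating on our tree.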